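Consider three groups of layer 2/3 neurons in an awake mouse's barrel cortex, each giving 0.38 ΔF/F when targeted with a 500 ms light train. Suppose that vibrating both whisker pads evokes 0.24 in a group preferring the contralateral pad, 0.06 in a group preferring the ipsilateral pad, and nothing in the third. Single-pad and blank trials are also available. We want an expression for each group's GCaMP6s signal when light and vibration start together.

Add the two responses for the well-driven contralateral group, and deduct about 0.1 ΔF/F only from the other two sums.

To see why, call the light response P and the vibration response S. Vibration excites some neurons and recruits inhibition, so S is already a net quantity. In a quiet cell, however, inhibition has few spikes to remove and barely registers in calcium. Once light makes that cell fire, a loss can appear. Writing this additional loss as D gives the combined response C = P + S − D.

The algebra cannot fix D. In practice it is near zero for well-driven cells and near 0.1 for untuned or oppositely tuned cells, so no single value serves all three. The predictions are 0.62 for the contralateral group, 0.34 for the ipsilateral group and 0.28 for the silent group.

Evidence for these values is sparse, and D could vary with P. Test them by interleaving all four light and vibration conditions, including neither, and computing P + S − C for groups classified on independent trials.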